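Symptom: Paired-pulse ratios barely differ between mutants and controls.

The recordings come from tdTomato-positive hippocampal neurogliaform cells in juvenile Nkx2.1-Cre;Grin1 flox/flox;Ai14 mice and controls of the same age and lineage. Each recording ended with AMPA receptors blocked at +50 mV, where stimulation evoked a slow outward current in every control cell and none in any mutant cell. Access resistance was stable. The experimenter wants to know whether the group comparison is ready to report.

A weak phenotype in a conditional knockout can mean that many labeled cells still have the receptor. This is a concern with the Htr3A-Cre BAC driver. As a provisional guide, expect only a quarter of its labeled neurogliaform cells to lack synaptic NMDA current and half to keep NMDA/AMPA ratios above 1, in neonates and juveniles alike. Averaging such a mixture can halve an effect. The remedy there is to measure each cell's ratio, split the cells at the lowest matched control value, and use the escapers as controls within the slice.

Here, however, the final step of each recording showed that every mutant cell lacked NMDA current, while the same protocol detected it in controls. That fits the nearly complete loss expected from Nkx2.1-Cre with this allele. The sample contains no escapers to dilute the result.

Go ahead and compare all mutant cells with controls, accounting for cells that share an animal. Report the small difference with its confidence interval, along with the recordings at +50 mV. No stratification is needed.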